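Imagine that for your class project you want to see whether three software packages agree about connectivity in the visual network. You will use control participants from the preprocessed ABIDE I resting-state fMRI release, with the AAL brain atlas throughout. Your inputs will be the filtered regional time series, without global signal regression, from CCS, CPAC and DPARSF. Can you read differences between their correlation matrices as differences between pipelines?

These files arise when each pipeline cleans the same scans, optionally applies a band-pass filter, and averages the signal within regions. A comparison goes wrong when that option takes effect in only some pipelines. That happens in this release with a fourth pipeline, NIAK, whose "filtered" regional series without global signal regression are simply its unfiltered ones. But look at your list: CCS, CPAC and DPARSF. All three really are band-passed, so filtering is already matched. Compute your matrices, compare them within participants, and interpret the differences as pipeline differences.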